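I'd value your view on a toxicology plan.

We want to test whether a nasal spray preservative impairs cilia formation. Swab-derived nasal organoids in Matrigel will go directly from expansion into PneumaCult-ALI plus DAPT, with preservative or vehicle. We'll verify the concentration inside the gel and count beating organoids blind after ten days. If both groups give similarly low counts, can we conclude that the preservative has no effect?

Poor penetration of the gel would be the obvious objection, but your concentration measurement covers that.

What troubles me is looking for a decrease in a system whose baseline may already be near zero. If something else limits both groups, harmful and harmless treatments give the same answer.

Here the limit may be shape. A direct switch suits lung organoids, which are hollow, but nasal ones can stay solid and produce few motile cilia, probably because the inward-facing cilia lack space. You might clear a damaging preservative because the controls had nothing to lose.

Establish a well-ciliated control by opening the lumens first. Give expanded organoids four days of Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, no growth factors, and one refresh on day 2. Confirm that the lumens have grown, then start complete PneumaCult-ALI with 10 µM DAPT, adding preservative or vehicle only now. Other groups' experience varies, so first compare this with a direct switch in untreated wells, and proceed once most controls beat 6–10 days into differentiation.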